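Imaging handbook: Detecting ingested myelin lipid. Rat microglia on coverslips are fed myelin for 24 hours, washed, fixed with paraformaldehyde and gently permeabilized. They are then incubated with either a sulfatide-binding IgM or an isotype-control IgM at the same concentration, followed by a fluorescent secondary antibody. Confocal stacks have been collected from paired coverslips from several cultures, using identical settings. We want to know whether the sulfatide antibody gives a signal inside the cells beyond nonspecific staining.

The cells were fixed before they met either IgM, so neither antibody could change how much myelin they ate. Control IgM becomes a doubtful baseline when it is present during live uptake, where it can lower the signal below vehicle and make an inactive antibody seem to stimulate. Here it is only a staining control, and the ordinary isotype comparison applies.

1. Outline cells without using the antibody channel, so that staining brightness does not influence which cells are selected.
2. Measure fluorescence in optical sections through the cell interior, because myelin stuck to the surface can also stain.
3. Subtract local background and average the cells on each coverslip, since cells stained together are not independent replicates.
4. Divide the sulfatide antibody's value by its paired isotype value for each culture. The isotype accounts for nonspecific retention of IgM and secondary antibody.
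5. Estimate a confidence interval from the log ratios across cultures, so that it reflects biological variation. If the back-transformed interval is above 1, report intracellular staining beyond the nonspecific level.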